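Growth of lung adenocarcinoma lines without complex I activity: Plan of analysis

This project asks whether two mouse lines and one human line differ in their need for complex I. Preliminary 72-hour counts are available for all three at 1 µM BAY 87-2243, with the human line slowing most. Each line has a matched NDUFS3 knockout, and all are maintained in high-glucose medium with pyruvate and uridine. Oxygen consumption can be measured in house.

Lines will be compared at full blockade, established individually. At one shared concentration, apparent independence from complex I could simply reflect underdosing, because requirements for this drug can differ about twentyfold. Evidence that species explains such gaps is limited, so each mouse line will get its own curve.

Dose selection will cover 0.01 µM to at least 20 µM, solubility permitting, at constant DMSO. Basal readings will be followed by drug, oligomycin, FCCP optimised per line, and rotenone/antimycin A. Maximal respiration is defined as the FCCP rate minus the rotenone/antimycin rate. The assigned dose will be the lowest at which this is near zero relative to vehicle. Neither basal rates nor growth will guide the choice.

The primary outcome will be 72-hour inhibition at that dose, calculated for each genotype as 100 × (1 − treated fold growth / vehicle fold growth). We will attribute parental inhibition to complex I only if the knockout is spared and permeabilized cells lose pyruvate/malate-driven ATP synthesis while retaining succinate-driven synthesis. No dose will be excluded merely for being high.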